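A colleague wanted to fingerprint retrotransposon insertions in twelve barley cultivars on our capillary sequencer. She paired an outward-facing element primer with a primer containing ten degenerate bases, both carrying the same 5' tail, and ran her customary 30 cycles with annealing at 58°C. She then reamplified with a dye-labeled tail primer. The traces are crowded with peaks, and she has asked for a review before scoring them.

The customary program anneals permissively throughout, which lets products with the degenerate primer at both ends accumulate. Repeat round one with about 20 cycles at 72°C, copying flanks linearly from the element primer, then just two annealing at 58°C. Dilute 25-fold and reamplify. Discrete peaks should now be real junctions, even in barley, probably because a junction requires one inefficient degenerate priming event and background requires two. This reasoning comes from maize, so check that neither first-round primer gives peaks alone. If the degenerate primer does, drop to one permissive cycle.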